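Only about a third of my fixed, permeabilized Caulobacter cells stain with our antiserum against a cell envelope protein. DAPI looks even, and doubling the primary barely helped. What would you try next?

I'd titrate lysozyme next, because uneven antibody access is the likeliest cause. DAPI enters cells that antibodies can't, so even DAPI staining doesn't prove good permeabilization.

First, though, look at which cells are positive in your existing images. Many Caulobacter envelope proteins are cell cycle regulated, so if the stained cells are mostly swarmers, stalked cells or predivisionals, a third may be the right answer. Positives scattered across all stages, or in patches on the slide, point to access.

Split one fixed batch and try 0, 2, 10, 50 and 200 µg/mL lysozyme in glucose, Tris and EDTA buffer for five minutes at room temperature, using your original primary dilution. Choose the mildest treatment that stains most cells while preserving their shape. Include a deletion strain if available, and stain a parallel well for an abundant, constitutive protein in the same compartment. If that is patchy too, the preparation is responsible.

If lysozyme doesn't help, fixation may be masking the epitope. Try about 2.5% formaldehyde for 15 minutes without glutaraldehyde, then incubate with primary overnight at 4°C. Also try omitting any detergent or methanol, which can extract envelope components.

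If staining tracks cell stage, synchronize NA1000 and blot samples every 20 minutes through one cycle. Should staining remain ambiguous, a native locus mCherry fusion avoids the access problem and fluoresces in the periplasm.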